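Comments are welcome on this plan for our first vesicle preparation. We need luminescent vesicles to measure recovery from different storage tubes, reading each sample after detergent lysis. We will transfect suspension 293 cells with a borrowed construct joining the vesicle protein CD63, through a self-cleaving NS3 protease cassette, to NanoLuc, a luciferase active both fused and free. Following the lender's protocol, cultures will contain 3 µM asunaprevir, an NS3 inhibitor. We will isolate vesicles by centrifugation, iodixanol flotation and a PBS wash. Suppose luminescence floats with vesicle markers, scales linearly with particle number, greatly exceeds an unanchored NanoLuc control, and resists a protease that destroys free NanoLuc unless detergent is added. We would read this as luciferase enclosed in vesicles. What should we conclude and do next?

The recorded quantity will be light from a lysed sample, expressed as a fraction of the starting value. It represents vesicle recovery if the luciferase travels with vesicles and each enzyme gives the same light before and after storage.

Free enzyme carried through the preparation could break the first link, but it should not float with vesicle markers, and the unanchored control shows that passive carryover is small. Enzyme stuck to the outside could float, but should be digested without detergent. A protease-resistant aggregate is also a poor explanation, because it would have to float and become sensitive upon detergent addition. Linearity with particle number proves little alone, although it supports the assay's working range.

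The cassette deserves a closer look. Asunaprevir keeps NanoLuc attached to CD63 during loading, but it is a reversible inhibitor, and purification removes it. Cleavage may therefore resume in the isolated vesicles, and none of the observations shows that the fusion remains intact. However, cleavage at that stage releases the enzyme into the lumen, where a protein of about 19 kDa stays trapped by the membrane. NanoLuc is active in both forms, and every sample is lysed before reading. The tether can thus be lost without changing either the enclosure or, to any likely important degree, the signal. Maintaining the inhibitor or redesigning the construct would protect a property that this measurement does not use.

Loss to the tube wall removes the enclosed enzyme along with its vesicle, so the signal in withdrawn liquid should fall accordingly. Rupture could leave active enzyme in solution, which would matter for a claim about membrane integrity, but the stated comparison concerns how much material comes back from each tube.

The proposed reading is well supported, and confidence is high that the luciferase is enclosed in vesicles, whether or not it is still joined to CD63. The storage comparison should proceed as planned, with equal aliquots placed in each tube type, withdrawn after storage, lysed and reported relative to the input. No further validation of the preparation is needed.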